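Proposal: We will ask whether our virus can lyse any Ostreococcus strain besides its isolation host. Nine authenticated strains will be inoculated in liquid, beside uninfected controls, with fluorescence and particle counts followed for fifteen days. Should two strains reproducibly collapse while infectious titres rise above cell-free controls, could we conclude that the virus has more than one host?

Review: This resembles a design I often query, in which one assay stands for all and its misses become claims of resistance. Ostreococcus strains that persist in liquid sometimes clear in soft agarose, for unexplained reasons, so a complete host list requires both formats.

To mislead, however, a missed host must bear on the conclusion. Yours would rest on two positives, supported by virus production. Some of the other seven strains might well clear on plates, but that could only lengthen a list already longer than one.

The inference would be sound. Run the liquid experiment as written and, given that outcome, report that the virus lyses at least two additional strains in liquid culture.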